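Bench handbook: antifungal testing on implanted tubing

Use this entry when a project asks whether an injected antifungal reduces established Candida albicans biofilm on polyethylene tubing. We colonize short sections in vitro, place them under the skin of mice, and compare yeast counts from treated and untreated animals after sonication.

1. **Halve each section lengthwise before adding yeast.** Unopened tubing has no blood flowing through it, and host tissue and immune cells plug it. Yeast protected inside can make an effective antifungal look useless.
2. **Implant every half hollow side down, including controls.** Direct tissue contact helps the drug reach the biofilm. Recheck the position before closing.
3. **Pilot a reference antifungal on halved and unopened sections.** Support for this practice is limited and comes from bacterial work, so check how much it matters for your drug.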